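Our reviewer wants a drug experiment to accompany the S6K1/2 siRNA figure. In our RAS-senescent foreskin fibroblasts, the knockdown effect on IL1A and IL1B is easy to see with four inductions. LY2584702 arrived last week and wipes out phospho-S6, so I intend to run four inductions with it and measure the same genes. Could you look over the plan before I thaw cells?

Four will probably be too few. Expect only a slight cytokine decrease despite that blot. Phospho-S6 confirms drug activity but does not track these transcripts, which also fall after single-kinase knockdown with the band barely altered. Take 20% (0.32 cycles) as a working guess. The evidence is limited to one compound and model, so pilot vehicle against drug in split inductions. With s as the standard deviation of the ΔCt differences, run about 9.5(s/0.32)² + 3 pairs. If that exceeds your deadline, aim to exclude a large effect with a confidence interval.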